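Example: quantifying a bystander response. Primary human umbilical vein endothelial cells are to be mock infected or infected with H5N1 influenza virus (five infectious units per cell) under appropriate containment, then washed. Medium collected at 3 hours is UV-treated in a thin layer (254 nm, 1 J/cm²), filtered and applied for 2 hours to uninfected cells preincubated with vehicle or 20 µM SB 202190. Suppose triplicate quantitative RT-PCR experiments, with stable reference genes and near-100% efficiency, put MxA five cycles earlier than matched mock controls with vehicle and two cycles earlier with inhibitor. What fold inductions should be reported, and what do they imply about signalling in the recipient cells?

The signal starts as material released by the infected cells, passes through UV and a filter, and ends as MxA RNA in the recipients. The first concern is that virus travels with it. Washing removes most of the inoculum, three hours is too early for much progeny, and 1 J/cm² in a thin layer is far beyond what normally inactivates influenza. Inactivated particles could pass the filter, but would have to trigger substantial MxA expression within just two hours. Interferon already in the medium is a much likelier cause.

Some of that interferon could be damaged by UV or left on the filter. This would weaken the stimulus, but both recipient groups receive the same processed medium, so it would not create the difference between them. Matched mock medium accounts for effects of irradiating the medium itself. The donor cells never see the inhibitor, so reduced mediator production by those cells cannot explain the result either.

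At the recipient end, 20 µM SB 202190 is high enough to affect some kinases besides p38. Stable reference genes argue against general cell damage, and p38 has an established role in supporting interferon-responsive transcription, so it remains the leading explanation. A second, unrelated inhibitor or knockdown would secure that attribution.

You should report 32-fold induction with vehicle and 4-fold with inhibitor, each relative to its matched mock. That is an eightfold reduction in fold induction, leaving 12.5% of the vehicle value. Infected cells have released a transferable activity, most likely type I interferon, and the recipients' full MxA response depends on an SB 202190-sensitive step, probably p38. This supports a role in responding to the mediator, separate from any role in producing it, without identifying the mediator or the precise signalling step.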